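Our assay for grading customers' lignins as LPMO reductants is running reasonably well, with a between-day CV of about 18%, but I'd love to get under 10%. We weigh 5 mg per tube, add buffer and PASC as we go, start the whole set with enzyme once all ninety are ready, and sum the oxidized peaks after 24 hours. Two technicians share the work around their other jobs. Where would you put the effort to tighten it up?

I'd first fix how long the lignin sits wet before the enzyme goes in, which now depends on the day's interruptions. It starts leaching phenolics, oxidizing and making peroxide on wetting. Although those phenolics appear to carry the electrons, a long warm soak with cellulose can lower the yield. Weigh everything dry beforehand, then add a buffer and PASC master mix in small timed blocks, with enzyme immediately after. Stop them in the same order. The soaking penalty may not hold for every lignin or for a few hours on the bench, so check it as below.

After that, I'd work through these:

- Dosing at 5 mg is vulnerable to static and uneven particles. Grind and desiccate the samples, and use an antistatic device or scale up to 15 to 20 mg.
- Detector response drifts, assuming you use PAD. Bracket samples with standards. For a C1 oxidizer, digesting the filtrates with cellulase also leaves fewer peaks to integrate.
- Reagents vary between days. Use single-use enzyme aliquots and one PASC batch, stirred while dispensing.

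For a quick diagnosis, have each technician run one lignin in quadruplicate after 0, 0.5, 2 and 4 hours of soaking with PASC, each followed by 24 hours with enzyme, and inject a frozen pooled filtrate with every sequence. A trend implicates soaking, scattered replicates suggest dosing, and a shifting pool points to the analysis.

Also run a reference lignin in every block and report grades relative to it, which cancels much of the shared daily variation. If you're still above 10%, try a 4 to 6 hour endpoint, when enzyme inactivation matters less.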